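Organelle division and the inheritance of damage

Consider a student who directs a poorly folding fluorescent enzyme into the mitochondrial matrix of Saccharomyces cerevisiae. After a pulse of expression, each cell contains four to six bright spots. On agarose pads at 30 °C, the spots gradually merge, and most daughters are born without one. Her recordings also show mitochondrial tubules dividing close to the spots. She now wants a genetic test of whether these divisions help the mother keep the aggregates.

A useful mutant must remove fission while preserving tubular shape. Deleting DNM1 alone fails this requirement, because continuing fusion builds nets in which aggregates collect. Retention may then look normal or improved. Expressing inheritance per unit of mitochondrial volume does not help, since the aggregates are not spread in proportion to volume.

The student should delete DNM1 and then FZO1, an order that avoids fragmentation and mitochondrial DNA loss. This tubular strain is her main test. She should also build dnm1Δ mgm1Δ, whose presumably interrupted matrix should prevent most remaining clustering. The single mutant merely shows what nets do.

After confirming by rapid imaging that the tubules never divide, she induces for 90 minutes, follows spot number for at least another 90, and scores buds in 150–300 cells per strain, also comparing cells with equal starting counts.

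Slower merging and greater inheritance than in wild type implicate fission and fusion jointly. Mgm1's role in cristae complicates the second mutant, and the approach rests on one model protein in one background, so she must measure her own effect sizes.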